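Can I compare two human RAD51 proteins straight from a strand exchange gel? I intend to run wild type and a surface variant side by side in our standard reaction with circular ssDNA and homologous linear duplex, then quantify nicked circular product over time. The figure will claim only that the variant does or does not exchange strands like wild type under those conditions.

Yes, you can. DNA excess becomes a trap when you compare ATPase rates, since surplus long ssDNA slows wild-type RAD51 and can obscure a variant's lower turnover. Your figure infers nothing about hydrolysis. It concerns exchange under stated conditions, and the gel measures that product directly, so an ATPase titration is unnecessary.

Match the protein concentrations, include a protein-free lane, and calculate the fraction of duplex converted to product at each time. Plot the replicate time courses and draw your conclusion from them as planned.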